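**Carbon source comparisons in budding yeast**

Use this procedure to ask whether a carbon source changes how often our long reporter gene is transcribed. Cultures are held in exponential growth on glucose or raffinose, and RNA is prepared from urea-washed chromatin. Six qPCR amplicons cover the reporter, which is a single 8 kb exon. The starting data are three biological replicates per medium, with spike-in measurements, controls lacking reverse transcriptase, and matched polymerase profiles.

Tiled chromatin measurements can mislead when amplicons lie inside an intron, because retained, slowly degraded lariats add 3' signal and can disguise faster splicing as lower initiation. This reporter has no intron and produces no lariat, so the ordinary analysis applies.

1. Check the controls lacking reverse transcriptase. Contaminating DNA would add signal at every position and shrink real differences.
2. Normalize each sample to its spike-in and cell number, because recovery varies between preparations.
3. Calculate the raffinose/glucose ratio for each amplicon and plot it against position with replicate errors. Comparing each amplicon with itself cancels its particular detection yield.
4. Check elongation in the polymerase profiles, since faster polymerases also leave less nascent RNA on the gene. Divide termination-window reads by gene-body reads. The fold change in this index estimates the speed change, provided termination dwell time is constant.
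5. If speed is unchanged and the ratio is flat, report its mean as the fold change in productive initiation. If it slopes, examine premature termination and transcript release first, because initiation scales all positions equally.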